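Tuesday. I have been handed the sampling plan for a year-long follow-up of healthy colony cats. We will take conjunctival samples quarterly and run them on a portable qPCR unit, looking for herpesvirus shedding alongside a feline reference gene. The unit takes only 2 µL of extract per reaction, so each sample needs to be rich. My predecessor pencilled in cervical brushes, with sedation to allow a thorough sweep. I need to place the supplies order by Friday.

Order small flocked swabs, plus enough brushes for a check. In healthy cats' eyes I can expect something like five times more host DNA from the swab, or two to three cycles, which matters with so little template going in.

My instinct was that bristles would strip off more epithelium. But I only measure what gets touched, loosened, carried away and then released into buffer. A little fibrous tip probably does that whole job better. Sedation won't rescue the brush, since it lags even in anaesthetised cats.

I can't assume the margin carries over to our extraction kit, because the evidence is narrow. At baseline I'll randomise one eye to each device, leaving out inflamed or virus-positive cats. Guessing an SD of 1.5 cycles for the differences, 80% power to detect one cycle needs 8 × 1.5² + 2 = 20 cats, plus reserves.

I'll run duplicate albumin reactions, take brush minus swab Ct per cat, and use a paired t-test if the differences look normal. The gain is (1 + E)^(mean difference), with efficiency E from this unit's standard curve. Whether we catch more shedding remains a separate question.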